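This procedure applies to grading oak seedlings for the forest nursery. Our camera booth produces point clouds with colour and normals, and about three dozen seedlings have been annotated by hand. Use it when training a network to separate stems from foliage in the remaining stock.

1. Scale seedlings to unit height and compute normals first, so that these stay informative.
2. Add fresh, unclipped Gaussian noise to each training coordinate at every load, changing nothing else. This probably discourages memorising positions.
3. Try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, continuing upwards while scores improve. Camera-sized noise may do almost nothing, while noise that obliterates organ shapes can help greatly.
4. Choose from the plateau in validation stem F1, averaged over seeds, because appearance misleads.
5. Confirm on untouched seedlings, because the benefit is unproven in oak.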